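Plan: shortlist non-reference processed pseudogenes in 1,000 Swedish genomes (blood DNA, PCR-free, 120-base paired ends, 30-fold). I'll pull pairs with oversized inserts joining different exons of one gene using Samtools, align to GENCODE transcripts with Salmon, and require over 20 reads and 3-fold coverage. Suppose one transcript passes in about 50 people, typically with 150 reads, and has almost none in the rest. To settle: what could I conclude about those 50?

Let's start with what one extra, intronless copy should give us. At 30-fold coverage, a heterozygous insertion contributes about 15-fold. For a 2 kb transcript, that is roughly 15 × 2,000 / 120, or 250 reads, of which we keep only those in pairs bridging exons. So 150 is a sensible yield for a gene with several introns.

Could we be seeing a deleted intron in the parent gene? That also joins exons, but one heterozygous junction should give us only a few dozen reads. Our count suggests several junctions, which we can confirm in the alignments. Mismapping from a pseudogene already in the reference fits poorly too, because it should affect nearly everyone.

What about contamination with spliced sequence? RNA is not efficiently incorporated into these DNA libraries, and stray cDNA would need to reach roughly single-copy abundance in 50 samples while sparing the rest. That is unlikely unless the positives cluster by preparation batch.

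We can therefore conclude that these 50 people very likely carry an inherited, non-reference processed copy of that gene, and shortlist it. That means about 5% are carriers, with an allele frequency near 2.5% if they share one insertion and are mostly heterozygous. We haven't yet established its location, completeness, expression or exact source isoform. Pairs linking the transcript ends to flanking DNA, followed by junction PCR, would confirm the insertion and show whether all 50 share it.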